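Dear colleague,

A time limit suited to brisk responders makes slower ones seem incapable. Slices of aged rat brain, for example, appear poor at weakening their synapses four hours after cutting. Give them another two hours and they perform almost as well as slices from younger adults.

Similarly, an enzyme injected into mouse brain ventricles stains mainly around vessels for a day, and appears in hippocampal neurons only by the second, possibly because it travels slowly. In each case, an early observer reports a defect that patience would remove.

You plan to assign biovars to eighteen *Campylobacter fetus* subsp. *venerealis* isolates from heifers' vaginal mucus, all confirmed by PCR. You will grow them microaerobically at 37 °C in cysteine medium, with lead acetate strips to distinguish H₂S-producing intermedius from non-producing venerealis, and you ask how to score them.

One of your categories is defined by nothing happening, so any isolate that is running late will fall into it. Your white strip is like the unstained neuron or the unchanged synapse, and reading it too soon will give you too many venerealis.

Please don't treat a negative at the conventional 72 hours as an identification. Expect about a fifth of intermedius isolates to be negative then, and most of those to turn by five days. Read at both times, using a sealed container and an uninoculated control. Check whatever stays white by L-cysteine transporter PCR, where 310 bp means venerealis. If you get 714 bp, call it intermedius and report both results.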